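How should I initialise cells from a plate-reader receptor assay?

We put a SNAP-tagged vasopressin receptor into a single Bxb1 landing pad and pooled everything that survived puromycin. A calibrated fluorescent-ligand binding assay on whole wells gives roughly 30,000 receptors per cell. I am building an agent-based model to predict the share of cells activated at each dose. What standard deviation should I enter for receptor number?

Best answer: Your data determine neither the width nor the shape. A landing pad fixes location and puromycin selects resistance, but some receptors still range from undetectable to plentiful. A tight bell curve could exaggerate how many cells can activate.

Keep your overall 30,000 and compare exploratory runs with an empty fraction f of 0, 0.25 or 0.5. Draw the other cells lognormally, averaging 30,000/(1 − f), with standard deviations of 0.35 to 1.5 times that mean. If your conclusions shift, label surface SNAP, run cytometry against the parental line, and sample from that distribution.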